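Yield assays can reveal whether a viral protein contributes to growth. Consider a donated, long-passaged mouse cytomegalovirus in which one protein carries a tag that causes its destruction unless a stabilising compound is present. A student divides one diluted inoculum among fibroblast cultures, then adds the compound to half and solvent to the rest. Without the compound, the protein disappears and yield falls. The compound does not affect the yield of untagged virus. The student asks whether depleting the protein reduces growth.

It does, and the ordinary comparison of titres is sufficient. Hidden mutations matter when separately propagated stocks, such as a mutant and its rescuant, are compared. Those can be correct at the target while differing at many other sites, so both need whole-genome sequencing. Here, one inoculum supplied both groups. Whatever variants it has accumulated are present on both sides and cannot alone explain the difference. Calculate the difference in mean log titre with its confidence interval, and report it as the effect of depleting the protein in this strain.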